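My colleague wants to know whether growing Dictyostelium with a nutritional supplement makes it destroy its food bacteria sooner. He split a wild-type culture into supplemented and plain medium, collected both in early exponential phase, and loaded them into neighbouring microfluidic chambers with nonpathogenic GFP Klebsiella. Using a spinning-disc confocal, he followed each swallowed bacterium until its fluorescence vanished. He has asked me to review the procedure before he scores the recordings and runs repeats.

Harvesting early is standard practice, but here it produces a control that is almost too quick to outrun. Amoebae collected around 7 × 10⁵/mL extinguish these bacteria within 3–5 minutes, whichever microscope watches them. Finding no difference would therefore say little about the supplement.

The essential revision is to use denser cultures. Growth to 2–5 × 10⁶/mL can slow destruction about three- to sixfold with no evident loss of ingestion. The cause is unknown and the evidence covers just one pairing of strains, so he should try unsupplemented cells grown to 0.7, 2, 3.5 and 5 × 10⁶/mL in his own chambers. Before testing the supplement, he should settle on the lowest density that preserves movement and feeding and gives median fluorescence survival of 15–20 minutes.

Equal harvest density matters next. A supplement that merely retards growth would leave its culture sparser and seemingly better at killing. He should measure doubling time, d, in each medium and inoculate at the target divided by 2^(t/d), with t the time until collection.

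After washing amoebae and bacteria in pH 6 phosphate buffer plus 100 mM sorbitol, he should load roughly one cell for every three settled bacteria. Stacks of five slices at 3 µm spacing, taken twice a minute for two hours, will keep bacteria that change depth from being scored as destroyed. Eight independent preparations, each with its own control and about 30 bacteria per condition, are a reasonable target.

For analysis, he should plot Kaplan–Meier survival from engulfment and censor anything still glowing when its track stops. Each preparation yields one replicate, 100 × plain-medium area / supplemented area, integrated over 0–75 minutes. A value over 100 favours the supplement.

I would accept a consistent effect if controls remained slow, residual density differences did not explain it, and phagocytosis and macropinocytosis were comparable. His report should specify that it was shown in dense cultures.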